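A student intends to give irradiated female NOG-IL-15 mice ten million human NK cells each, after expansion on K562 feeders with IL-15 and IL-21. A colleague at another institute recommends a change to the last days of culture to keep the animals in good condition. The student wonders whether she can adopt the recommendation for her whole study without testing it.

1. What change is warranted, and why?

She should wash the cells and omit all cytokines for the final 2–4 days, beginning with two. Maintaining stimulation until injection makes the mice lose weight for a short time at 24–48 hours, severely with some donors. Washed, rested cells avoid this and engraft at least as well.

2. Can she rely on it untested?

No. The outcome differs between laboratories, and it has not been shown to hold for every donor. It is the right starting procedure, but she needs to see it work with her cells before committing the whole study.

3. What should she do before scaling up?

Two days ahead of harvest, she should split a single culture, ideally from a donor that mice tolerate badly. She washes both halves, adds cytokines to one, and later injects equal numbers of viable cells. She then follows weight and blood engraftment in both groups and in irradiation-only controls. Unless this shows that resting fails in her hands, she rests the cells for the entire study.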